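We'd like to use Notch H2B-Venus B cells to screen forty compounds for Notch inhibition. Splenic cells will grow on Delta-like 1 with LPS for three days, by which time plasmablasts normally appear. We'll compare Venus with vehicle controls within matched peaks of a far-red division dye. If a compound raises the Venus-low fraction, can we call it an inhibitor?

Most people would ask whether the compound changes proliferation, but your matched peaks cover that.

The harder issue is that you're scoring a long-lived protein in cultures whose mix of cell types can shift. Where brightness is tied to cell type, anything that alters the mix can imitate an effect on the pathway. A compound that merely favours plasmablasts could therefore become a false hit.

In this line, cells with more CD138 are more often Venus-low even at equal division number. Differentiation may strip out the protein, though that is unproven. Also, about half of marginal zone cells begin dim despite high Hes1 and seem primed to differentiate, so favouring their growth could fool you too.

Add CD138 to the panel, and compare compound with vehicle within the same division peak and CD138 bin. Retest hits on sorted bright founders. Then measure Hes1 and Dtx1 a few hours after dosing, before differentiation, because these transcripts fall in plasma cells anyway.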